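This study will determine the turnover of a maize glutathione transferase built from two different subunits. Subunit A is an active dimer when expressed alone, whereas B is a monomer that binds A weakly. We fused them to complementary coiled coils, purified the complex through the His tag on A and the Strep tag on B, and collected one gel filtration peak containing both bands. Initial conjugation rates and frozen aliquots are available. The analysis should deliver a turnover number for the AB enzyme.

No rate will be assigned to AB until we have measured the pool's composition. A weak heterodimer can remain mixed roughly 1:1 with a competing homodimer despite coiled coils, two affinity steps and gel filtration. Dimers of similar size coelute, and the mixture shows both bands. Evidence for such carryover is limited and comes from receptors, so we will test our own material.

1. We will give A and B different fluorescent tags and run fluorescence-detection gel filtration with and without the tether and glutathione. Ready formation of AA, with AB appearing only when tethered, will indicate risk.

2. We will measure the molar ratio R of A to B in the assayed pool by quantitative mass spectrometry and check for drift across the peak. This is the deciding measurement. If only AA and AB are present, the heterodimer fraction is f = 2/(R + 1).

3. We will cross-check by cryo-EM if these small dimers can be distinguished, counting both species before discarding classes and treating the counts as approximate.

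4. We will seek one mutation that disrupts only AA and another that disrupts AB as a negative control. The model is EGFR/HER2, where replacing EGFR's dimerization arm disrupts homodimers while sparing HER2 binding and phosphorylation. Our enzyme needs its own mutations, and each variant's composition will be measured.

5. We will assay AA under matched conditions and calculate k_AB = [k_obs − (1 − f) × k_AA]/f, where k_obs is turnover per total dimer. This assumes independent contributions, so we will propagate the uncertainty in f and compare the answer with the homodimer-deficient preparation.

At f = 0.5, AB turnover could lie anywhere from zero to twice k_obs. If composition remains unknown, we will report the preparation's activity with the homodimer contribution undetermined. Any corrected value will describe the tethered enzyme.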